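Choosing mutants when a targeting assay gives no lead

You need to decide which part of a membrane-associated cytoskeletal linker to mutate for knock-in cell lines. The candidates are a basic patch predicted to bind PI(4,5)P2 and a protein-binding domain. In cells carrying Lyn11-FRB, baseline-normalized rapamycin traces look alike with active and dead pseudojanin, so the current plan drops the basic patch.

Keep the basic patch until you have measured localization without Lyn11-FRB. This anchor can reduce membrane binding beforehand, a loss that dead controls share and normalization hides. Its generality is unknown, so compare unnormalized 100 × membrane/(membrane + cytosol) intensities with and without anchor at equal expression.

Also omit the anchor and express constitutively active 5-phosphatase IV for approximately 14 hours, with inactive-enzyme and linker-only controls, confirming depletion separately. If only active enzyme displaces the linker, the patch remains a candidate. Test its binding on vesicles before committing to cell lines.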